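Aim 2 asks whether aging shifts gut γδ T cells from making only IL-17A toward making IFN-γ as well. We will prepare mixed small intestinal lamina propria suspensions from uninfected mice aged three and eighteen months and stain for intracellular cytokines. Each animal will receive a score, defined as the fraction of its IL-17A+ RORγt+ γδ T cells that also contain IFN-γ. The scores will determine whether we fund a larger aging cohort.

The customary choice would be PMA/ionomycin alone, but these intestinal cells make negligible IFN-γ with that stimulus, or with anti-CD3 alone. Low scores would therefore say little about capacity and could hide an age difference. The cells do produce IFN-γ when IL-23 comes first. IL-12 at 20 ng/ml reveals fewer producers, mainly missing the double-positive cells that form our numerator.

Both age groups will be processed as follows:

1. Incubate suspensions with 40 ng/ml IL-23 for 3 hours in supplemented RPMI 1640 with 10% FBS.
2. Add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 μl/ml) for another 3.5 hours.
3. Stain for viability and surface markers, then RORγt, IL-17A and IFN-γ.
4. Gate live single CD45+CD3+TCRγδ+RORγt+ cells, excluding CD4, CD8, CD19 and TCRβ.
5. Divide the IFN-γ+IL-17A+ count by the total IL-17A+ count.

Because IL-23 also raises IL-17A, scores will be reported as capacity under this stimulus. We will fund the larger cohort if the IL-23-primed scores are higher in the older mice.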